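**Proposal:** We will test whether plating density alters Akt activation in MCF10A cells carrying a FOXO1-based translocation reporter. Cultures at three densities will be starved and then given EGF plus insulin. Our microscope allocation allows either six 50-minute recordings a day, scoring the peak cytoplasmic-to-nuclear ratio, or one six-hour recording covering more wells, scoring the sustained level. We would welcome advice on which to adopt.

**Review:** The options differ in how soon after a many-branched stimulus they consult an indirect measure. That matters because specificity can change with time. A substrate chosen to report one enzyme may also register others while they are briefly active, so the most striking part of a trace can be the hardest to attribute.

The short recordings would credit all early nuclear export to Akt, although some probably comes from other kinases. They would tend to overestimate Akt activation, and an effect of density on that extra component could be published as an effect on Akt.

Please choose the long recording. Under these conditions the reporter is not Akt-specific until about an hour after stimulation. Even fully inhibited cells show a transient rise before their traces sink.

At each density, include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, titrated to the lowest fully effective doses. Plot the population median change under each inhibitor divided by the change under vehicle, and open the window where both curves remain near zero. A window of 90–360 minutes is a reasonable expectation. Score each cell by its median ratio in that window, less its median over the 30–60 minutes before stimulation.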